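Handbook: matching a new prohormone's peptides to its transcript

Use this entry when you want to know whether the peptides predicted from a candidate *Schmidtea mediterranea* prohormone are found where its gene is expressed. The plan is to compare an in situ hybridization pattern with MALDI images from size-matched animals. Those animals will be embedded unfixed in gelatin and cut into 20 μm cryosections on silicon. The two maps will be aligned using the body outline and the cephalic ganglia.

1. Plan on supercritical CO₂ drying, since alignment needs recognizable anatomy. Once rinsed, these sections crack under nitrogen and in a desiccator alike. The supercritical route minimizes cracking, though nobody can yet put a figure on the gain.
2. Dip the sections in ice-cold 150 mM ammonium acetate for 10 s, then straight into 100% isopropanol for 30 s, to clear interference at m/z 1500–1600.
3. Cover them with 10 ml of 100% isopropanol in the dryer. Admit bone-dry liquid CO₂ slowly for 90 s and at the regular rate for 30 s, then purge for 4 min to replace the alcohol.
4. Keep the chamber above 1200 psi and 31 °C for 4 min so that the CO₂ is supercritical. Bleed slowly to 550 psi, vent completely and apply matrix.
5. Image at 50 μm spacing, which can localize neuropeptides within the ganglia.
6. Interpret mismatches cautiously, because preparation may remove or move an unknown amount of peptide. Report overlap where you see it, and treat a weak signal in a transcript-positive region as unresolved.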